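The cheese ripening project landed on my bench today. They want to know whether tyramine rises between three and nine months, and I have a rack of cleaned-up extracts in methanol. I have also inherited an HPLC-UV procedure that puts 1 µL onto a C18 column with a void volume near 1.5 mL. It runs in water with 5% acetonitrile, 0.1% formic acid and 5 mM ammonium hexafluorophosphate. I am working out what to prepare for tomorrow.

My main need is a fresh bottle of eluent at 20 mM hexafluorophosphate. Tyramine owes much of its retention to that anion, and at 5 mM I risk peaks that warp unpredictably from one injection to the next. Being at only 0.07% of the void volume does not protect me.

I should also redissolve the extracts in eluent. Halving the injection is my reserve option if I am stuck with both methanol and weak salt. I am extrapolating from nicotine, so six repeats of my highest sample must match in outline before I compare cheeses.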